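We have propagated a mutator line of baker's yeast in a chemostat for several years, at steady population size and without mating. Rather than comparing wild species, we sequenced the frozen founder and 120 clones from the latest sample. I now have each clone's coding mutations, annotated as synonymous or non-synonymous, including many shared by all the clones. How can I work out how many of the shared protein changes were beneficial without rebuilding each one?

You can compare fixation with polymorphism, but the main decision is whether to keep your nearly fixed variants. Each winning yeast genome brings its mildly harmful mutations along. Variants above 75% record that process, so the customary 15–75% filter tends to pass those hitchhikers off as beneficial.

Start by counting the non-synonymous and synonymous mutations found in exactly i clones, calling these pA(i) and pS(i). Group them as low (1–17 clones), medium (18–90) or high (91–119). Within each group, find R = ΣpA/(ΣpS + 1), along with WA and WS, the means of i × pA(i) and i × pS(i). Include values of i with no variants in those means.

Next, work out three diagnostics:

- D1 = R(low) − R(medium).
- D2 = WA(medium) − WA(high).
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all polymorphisms).

Resample entire clones to get bootstrap intervals, percentile for D1 and bias-corrected accelerated for the other two.

Then estimate a = kA − kS × PA/(PS + 1), where k counts mutations shared by all clones and P counts those within the window. Do this for both 18–90 and 18–119 clones, and report both with their counts. With 100 synonymous fixations, a ratio error of just 0.05 shifts the answer by five substitutions.

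Finally, decide which to trust:

- Prefer 18–119 if D1 is clearly positive and the narrow estimate is positive, since hitchhiking is then likely. Be less confident if D3 is large too.
- Prefer 18–90 if D1 is around zero, D2 negative and D3 positive. Rival beneficial clones are lingering at high frequency, and counting them lowers the estimate.
- Regardless of D1, suspect heavy underestimation in both if D2 is strongly negative and D3 is at or below zero. That suggests background selection. Asymptotic McDonald–Kreitman extrapolation may help, though it corrects only for deleterious polymorphisms.

Support comes from simulations of short, fully linked sequences with beneficial effects of 0.001–0.01, so rely only on the direction of bias. Recombination, synonymous selection and changing population size were not examined. Check your culture logs for crashes or restarts, because a bottleneck might resemble competition between clones.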